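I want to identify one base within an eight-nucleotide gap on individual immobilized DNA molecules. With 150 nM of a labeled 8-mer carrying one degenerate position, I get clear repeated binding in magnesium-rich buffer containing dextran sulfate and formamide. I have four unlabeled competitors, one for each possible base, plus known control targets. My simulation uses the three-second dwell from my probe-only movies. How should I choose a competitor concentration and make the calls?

First, let the dwell in your simulation vary. A complementary competitor at 100–600 nM can markedly shorten binding events without a designed toehold, so treating it purely as a blocker of vacant gaps can overestimate their duration.

On your controls, run matched and single-mismatch competitors separately at 0, 100, 300, 450 and 600 nM. Fit every dwell distribution. If two exponentials are needed, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), where a₁ and a₂ are the component populations. Try 1/τ = 1/τ₀ + kC against concentration C, fitting k yourself, since rates from long duplexes may be far too slow.

Record event frequency separately. Use shorter exposures to reveal missed events, and end without competitor to check for lost sites.

Pick the concentration with the best matched-to-mismatched contrast in localizations per molecule; 450 nM is a sensible start. Test all four competitors and call the base from whichever leaves the fewest localizations, excluding sparsely sampled molecules and validating on your controls.

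Not every laboratory sees shortening. If your titration shows flat dwells, keep simple blocking.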